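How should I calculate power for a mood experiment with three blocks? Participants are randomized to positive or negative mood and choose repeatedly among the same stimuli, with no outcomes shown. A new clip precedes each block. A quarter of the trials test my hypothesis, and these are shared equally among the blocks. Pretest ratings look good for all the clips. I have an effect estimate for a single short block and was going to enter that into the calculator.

Two thirds of your hypothesis trials come after the second or third clip. By then, mood may have much less influence on choices, even if every clip moves the ratings equally well. Your schedule could lose a third to a half of the effect you intend to enter.

To see the cost, calculate R = Σ w_b × λ^(b−1), where w_b is block b's share of hypothesis trials and λ is the fraction of the effect retained per block. Required sample size scales roughly as 1/R². With equal thirds, assuming λ = 0.7 nearly doubles your sample, and assuming 0.45 roughly triples it.

So change the order before calculating power. Put the hypothesis trials in block one with only essential fillers, and let any overflow open block two. Preregister the first-block group contrast and power for that. Secondary trials can go later, where they will probably understate mood effects.

Evidence for the rate of decline is thin, so plot the group difference in pilot choices by block. If it holds steady, an even spread is fine.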